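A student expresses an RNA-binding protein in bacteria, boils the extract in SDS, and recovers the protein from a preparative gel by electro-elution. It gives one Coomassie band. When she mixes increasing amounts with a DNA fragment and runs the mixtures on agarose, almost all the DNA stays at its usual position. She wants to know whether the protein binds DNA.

**Can she conclude that it does not?**

No. Bacterial RNA can survive that entire purification, invisible to Coomassie, and mask DNA binding.

**What should she run next?**

She should titrate RNase-pretreated and mock-treated protein side by side, confirming that the treated portion is soluble and RNA-free. She also needs DNA with RNase alone, since RNase A can bind DNA, and both portions without probe.

**What if digestion leaves RNA or precipitates the protein?**

She should try anion exchange, or on-column urea washes with refolding, and then repeat the assay.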